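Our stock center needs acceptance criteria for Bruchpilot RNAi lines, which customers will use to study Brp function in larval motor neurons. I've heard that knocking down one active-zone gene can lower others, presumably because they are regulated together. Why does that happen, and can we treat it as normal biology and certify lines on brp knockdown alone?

The losses are real: Rbp RNAi removes about half of unc-13 mRNA and two-thirds of active-zone Unc-13A, and lowers cac and Rim mRNA. Shared regulation is plausible, but off-target silencing or genetic background could produce the same pattern, and your Brp lines might not show it. For each line, require mRNA measurements and staining for Rbp, unc-13 and cac against genetically matched controls, powered for a 30–50% decrease. Certify partners as preserved only where confidence intervals exclude meaningful loss, and list any line that lowers one as a combined perturbation.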